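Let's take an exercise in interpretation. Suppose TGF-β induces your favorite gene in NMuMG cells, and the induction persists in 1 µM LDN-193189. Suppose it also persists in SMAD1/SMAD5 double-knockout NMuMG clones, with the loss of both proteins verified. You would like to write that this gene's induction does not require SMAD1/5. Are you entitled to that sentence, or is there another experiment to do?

The double knockout is the piece of evidence to notice. Those cells have neither protein, and the gene still responds.

Think about when we would object to such a claim. If you had only the drug result, we would, because in NMuMG cells 1 µM LDN-193189 blocks SMAD1/5 phosphorylation by BMP4 but leaves some after TGF-β. That leftover pool might be running your gene, and a perfect BMP4 control wouldn't exclude it. We would ask you to add 0.125 µM SB-431542 to the LDN-193189, with TGF-β1 at 2 ng/ml, to remove the detectable signal while largely preserving phospho-SMAD2.

But that whole objection needs some SMAD1 or SMAD5 in the cell to be phosphorylated. In a verified double knockout, there is none to carry a residual signal, whatever the receptors are doing. The drug result agrees with the genetics, and a second inhibitor would be addressing a question you have already answered.

So go ahead and write that induction of this gene in NMuMG cells does not require SMAD1/5, and cite the knockout as your evidence.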